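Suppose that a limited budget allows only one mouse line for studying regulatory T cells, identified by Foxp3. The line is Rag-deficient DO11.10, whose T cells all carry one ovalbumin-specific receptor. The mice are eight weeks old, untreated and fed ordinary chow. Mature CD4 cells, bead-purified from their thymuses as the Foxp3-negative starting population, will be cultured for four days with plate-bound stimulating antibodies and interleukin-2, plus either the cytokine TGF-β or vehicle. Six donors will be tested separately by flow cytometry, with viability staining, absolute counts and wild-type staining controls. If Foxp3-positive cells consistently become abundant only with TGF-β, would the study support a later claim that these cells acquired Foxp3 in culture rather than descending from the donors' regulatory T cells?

The claim depends on whether the starting cells could contain enough regulatory T cells to account for the final population. Ordinary DO11.10 mice have them because endogenous receptor chains allow some thymocytes to recognise self antigens. Without Rag, those chains cannot be assembled, and untreated mice on ordinary chow have no ovalbumin to drive regulatory selection through the transgenic receptor. These thymuses are essentially devoid of Foxp3-positive cells, so imperfect bead purification has almost none to carry over.

Could a trace population still take over? Suppose, generously, that one cell in a thousand were positive, or 100 among 100,000 plated. Allowing a day for activation and then a division every twelve hours, I get six doublings, or 6,400 cells with no deaths at all. That is only about six percent of the input, whereas abundant positives in a healthy culture would number tens of thousands or more. Those rare cells would also need to expand that quickly only with TGF-β, although both arms receive stimulation and interleukin-2, and TGF-β generally restrains proliferation.

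Selective death could inflate a percentage, but for those 6,400 cells to make up even a third of the culture, total live cells would have to fall below 20,000. Viability staining and absolute counts would expose such a collapse.

I also wonder about misleading staining or Foxp3 expression caused by activation alone. The latter is mainly a feature of human cells, and the vehicle arm measures it anyway. Dead-cell exclusion and wild-type controls anchor the gate, and a small gating error could hardly create a large, treatment-specific population in six separate donors.

Yes, I am confident that this result would support the claim that the cells acquired Foxp3 in culture. The study can go ahead as planned.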